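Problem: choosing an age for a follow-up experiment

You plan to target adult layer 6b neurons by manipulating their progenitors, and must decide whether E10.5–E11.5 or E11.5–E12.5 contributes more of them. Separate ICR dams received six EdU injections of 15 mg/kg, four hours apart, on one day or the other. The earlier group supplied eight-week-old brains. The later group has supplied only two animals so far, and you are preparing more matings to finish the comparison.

Likely cause: The later schedule is probably costing you the litters. Tolerance appears to depend on stage, and four-hour dosing during E11.5–E12.5 can lose almost every pup. Check cage records for stillbirth and abandonment. More identical matings are unlikely to help, and two survivors may be unrepresentative.

Remedy: Repeat the later window with four 15 mg/kg injections, at noon, 18:00, midnight and 06:00. Survival is not well quantified, so follow pilot litters through nursing. If losses persist, use fewer, more widely spaced injections, since merely shrinking each dose is untested. Keep the earlier schedule, allowing for roughly 40% loss. At birth, look for about five times the labeling of a single-injection control.

Making the decision: At eight weeks, divide EdU and NeuN double-positive cells by all NeuN-positive cells in the 50 µm above the white matter, across several rostrocaudal levels. Favor the day with clearly greater coverage. Treat a small difference as inconclusive, because the schedules differ and inherited label allows the windows to overlap.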